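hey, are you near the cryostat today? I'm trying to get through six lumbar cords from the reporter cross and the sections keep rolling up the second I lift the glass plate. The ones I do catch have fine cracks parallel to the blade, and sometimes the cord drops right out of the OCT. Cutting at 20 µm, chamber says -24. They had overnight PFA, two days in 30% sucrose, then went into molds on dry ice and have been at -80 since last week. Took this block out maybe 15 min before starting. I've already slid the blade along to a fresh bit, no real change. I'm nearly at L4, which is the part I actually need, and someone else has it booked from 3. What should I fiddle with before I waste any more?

Your block is most likely too cold, which would explain both the cracks and the curling. Set the chamber to about -18 (the specimen head too, if it's separate) and give it 20 to 30 minutes. Then practice on a spare bit of cord, in this order:

1. If it still cracks, hold a gloved thumb on the face for a few seconds and cut slowly. If that helps, go two degrees warmer. If not, tighten the blade and chuck clamps.

2. If it still rolls, leave the section under the plate for a few seconds, then lift slowly with a cold brush holding the OCT edge. The plate should sit barely beyond the blade edge.

3. If the cord still drops out, there's probably a film of sucrose between it and the OCT. Warming helps, as does picking sections straight up onto room temperature Superfrost Plus slides. Failing that, thaw it out, blot it, soak it in OCT for 30 minutes and refreeze. Blot and soak future cords before embedding, too.

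Put any other blocks you're cutting today in the chamber now. Don't go into L4 until you get five good sections in a row, and if 3 is getting close, cover the face with OCT, wrap it and return it to -80 for another day.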